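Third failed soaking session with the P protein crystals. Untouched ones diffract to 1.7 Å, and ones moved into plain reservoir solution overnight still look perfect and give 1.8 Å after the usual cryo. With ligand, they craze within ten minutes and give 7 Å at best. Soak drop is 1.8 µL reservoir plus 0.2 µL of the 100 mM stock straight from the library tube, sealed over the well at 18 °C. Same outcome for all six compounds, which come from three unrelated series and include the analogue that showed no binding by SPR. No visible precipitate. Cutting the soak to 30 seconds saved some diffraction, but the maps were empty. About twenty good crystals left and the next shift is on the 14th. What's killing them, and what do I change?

It's almost certainly DMSO, assuming that's your library solvent. Your drops contain 10%, which the reservoir control lacked, and even the nonbinder kills them. Confirm with one crystal in 10% DMSO without ligand, alongside one each at 2% and 5%.

- Dry 0.2 µL of stock on a coverslip, redissolve it in 2 µL of reservoir, then add a crystal. This is my first choice, giving up to 10 mM with almost no DMSO.
- If compounds won't redissolve, make stocks in 50% PEG 400, which can be gentler on P protein crystals. Check solubility and try a ligand-free soak first.
- Failing that, use 2% DMSO (2 mM ligand), holding precipitant constant. Step up cautiously, as even 5% can damage them.
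- If they still craze, drop to 1 mM ligand or co-crystallize. Set those trays now, seeded from the ruined crystals.

Try one hour and overnight with your best binder before committing the rest, and include ligand in the cryo.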